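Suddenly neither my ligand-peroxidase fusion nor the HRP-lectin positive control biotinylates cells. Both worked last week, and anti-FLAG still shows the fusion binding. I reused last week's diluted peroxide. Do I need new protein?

Probably not. The old diluted peroxide is the likeliest culprit, since dilute solutions decay and both enzymes failed together. Dilute it fresh from 30% stock just before use, and repeat with the lectin control.

To check first, mix a little of each enzyme with Amplex Red or peroxide-free ABTS, then add old or fresh peroxide. Color with only the fresh peroxide confirms it. If neither works, try a new stock bottle and fresh buffer without azide, which inhibits HRP.

If the enzymes are active but labeling still fails, replace the biotin-phenol and test your streptavidin on a known biotinylated sample. Only remake the fusion if it stays inactive once the lectin control works.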